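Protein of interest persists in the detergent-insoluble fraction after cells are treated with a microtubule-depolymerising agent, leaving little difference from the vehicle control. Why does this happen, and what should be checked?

Most often, either microtubules survived the drug or the protein is insoluble for another reason. Blot both fractions for tubulin and GAPDH first, loading equal cell equivalents.

1. If tubulin remains in the pellet but GAPDH is released, depolymerisation was probably incomplete. Stable, acetylated microtubules resist nocodazole, so try 10 to 30 µM for an hour, followed by 30 minutes on ice with the drug. Vinblastine at micromolar doses forms tubulin paracrystals that pellet, so replace it with nocodazole.

2. If tubulin and GAPDH are released but the protein stays, suspect another anchor, such as actin, intermediate filaments, centrosomes or nuclei. Stain extracted cells with and without the drug to locate it, then test latrunculin for actin or nuclease for chromatin. The anchor can also change with treatment. Nocodazole can send dynein and some of its partners to the nuclear envelope, offsetting their loss from microtubules if the pellet contains nuclei. If your protein works with dynein, look for a brighter nuclear rim.

3. If GAPDH remains, extraction was incomplete. Use less confluent cells, 0.5% Triton for three to five minutes and one gentle wash.

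4. If the vehicle pellet has little tubulin, the control lost its microtubules too. Extract at 37°C in PIPES, EGTA and magnesium buffer with glycerol.

5. If the protein is overexpressed and forms bright clumps, it may be aggregating. Lower expression or test the endogenous protein.

A large insoluble pool can hide a small microtubule-bound one. If the controls work and nothing shifts, test co-sedimentation from precleared lysate with and without taxol-stabilised microtubules.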